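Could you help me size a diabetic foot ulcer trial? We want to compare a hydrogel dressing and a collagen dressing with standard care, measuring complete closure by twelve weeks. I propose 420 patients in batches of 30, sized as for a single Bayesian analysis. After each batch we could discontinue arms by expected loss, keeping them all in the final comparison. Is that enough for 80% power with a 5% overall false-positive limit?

You need to size the first stage as well as the total. Dropping by expected loss pushes up false positives in a simulated design with this three-arm structure, despite an identical total and final rule.

After checking that 420 meets both targets without adaptation, run at least 5,000 trials with identical closure rates, allowing drops from patient 30. If either dressing wins in 5% or more, try first looks at 60, 90 and onward, always totalling 420. Take the earliest look that gets below 5%, and keep 420 if that schedule also delivers 80% power.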